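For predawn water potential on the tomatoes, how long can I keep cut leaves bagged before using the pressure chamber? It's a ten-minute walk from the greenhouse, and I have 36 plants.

Ten minutes is fine if the leaves are properly sealed and kept dark and cool. I'd aim to measure each within about 30 minutes of cutting. Well-sealed leaves of many species hold for an hour or two, but check that on your tomatoes before relying on it.

The bigger constraint is getting through 36 plants. At two to three minutes each, you need up to two hours at the chamber, so the last leaves of a single collection would wait a long time. If you can, move the chamber to the greenhouse, secure the cylinder, and cut as you go, starting about two hours before first light. Otherwise, have a helper bring batches of six to eight, with treatments mixed in each batch so that delay can't masquerade as a treatment effect. Keep supplementary lights off and use a dim headlamp.

Choose a fully expanded leaf at the same position on each plant, or its terminal leaflet if the stalk is long enough for your gasket. Slip a small plastic bag over it before cutting, make one clean razor cut, press out the air and seal it straight away. Carry the bags in a cool box with a damp towel, away from direct contact with ice packs, and keep free water off the leaves. Leave the bag around the blade during measurement and avoid recutting. Tomato petioles crush easily, so tighten the gasket gently, pressurise at about 0.01 to 0.02 MPa per second, and watch from the side with a lens and eye protection. Blot any early froth and wait for sap to well steadily from the xylem.

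If you're alone and the chamber can't move, do a trial with paired leaves from six plants, including dry ones, measuring one promptly and the other two hours later. If they agree within about 0.05 MPa with no consistent drift, collect all 36 in one trip. If not, split your blocks across two mornings.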